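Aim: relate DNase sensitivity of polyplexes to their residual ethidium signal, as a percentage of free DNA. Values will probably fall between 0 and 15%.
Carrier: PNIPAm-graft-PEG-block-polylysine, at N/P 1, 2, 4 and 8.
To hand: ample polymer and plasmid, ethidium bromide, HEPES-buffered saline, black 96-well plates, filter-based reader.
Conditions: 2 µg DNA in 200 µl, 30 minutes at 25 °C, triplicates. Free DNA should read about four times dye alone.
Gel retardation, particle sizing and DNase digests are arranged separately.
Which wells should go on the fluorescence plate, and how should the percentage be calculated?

If dye alone reads 100 units, free DNA will read about 400, leaving a span of 300. Residual signals of 0 to 15% then occupy only 100 to 145 units. A background change of just 10 units shifts the answer by more than three percentage points, which is a large part of the expected range. The choice of blank therefore matters.

Subtracting dye alone from everything assumes that the polymer contributes nothing. At 25 °C, PNIPAm should be below its usual collapse temperature of about 32 °C, making gross turbidity unlikely, and cationic polylysine should have little attraction for ethidium. Neither fact excludes weak association of dye with the other segments, fluorescent impurities or scattered light passing the filters. Any such contribution could grow across the eightfold range of polymer concentration and distort the very trend being compared with DNase sensitivity. With ample material, measuring it costs only twelve extra wells.

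The plate should therefore carry, in triplicate, buffer alone, dye alone, free DNA with dye, polyplexes with dye at each of the four N/P ratios, and DNA-free polymer with dye at each of the four corresponding concentrations. That makes 33 wells. All contain 200 µl of the same buffer, with 2 µg DNA and a constant ethidium concentration wherever these are included, and are read at one gain after 30 minutes at 25 °C. The buffer wells show the instrument background, which cancels in the subtractions.

Free polymer is an imperfect stand-in for polymer bound to DNA, so very small residuals remain approximate, and slightly negative values should be retained rather than set to zero. If the polymer blanks equal dye alone, the correction simply reduces to the ordinary one.

Using triplicate means and carrying the blanks' uncertainty into the result, calculate the residual percentage at each N/P ratio as 100 × (polyplex with dye − matching polymer with dye) / (free DNA with dye − dye alone).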